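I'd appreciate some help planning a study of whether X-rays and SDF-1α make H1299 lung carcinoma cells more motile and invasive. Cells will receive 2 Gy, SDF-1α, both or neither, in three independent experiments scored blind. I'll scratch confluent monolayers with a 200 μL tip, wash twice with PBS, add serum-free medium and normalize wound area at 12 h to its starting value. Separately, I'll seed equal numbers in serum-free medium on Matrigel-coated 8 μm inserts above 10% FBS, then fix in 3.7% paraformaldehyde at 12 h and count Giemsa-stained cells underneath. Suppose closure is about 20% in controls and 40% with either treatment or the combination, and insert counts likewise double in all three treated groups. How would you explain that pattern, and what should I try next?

Let's follow the cells. After scratching, the washes remove loose ones, so those filling the gap must crawl, spread or be born there. Could SDF-1α supply enough births? H1299 cells double roughly daily in serum, giving at most about 1.4 times as many in 12 hours. Without serum, the excess over controls should be much smaller, and 2 Gy tends to delay division. That is unlikely to double closure.

In the inserts, equal numbers start on top. They can stay there, lodge in Matrigel, cross or drop off, and we count those attached underneath. They meet serum, but so do controls, and doubling the count by growth would take a whole extra division. Few of these adherent cells should drop off.

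We can therefore read this as increased motility and invasion with either treatment. The lack of an additional combined effect suggests a shared, saturable pathway, plausibly SDF-1α's receptor CXCR4 or its downstream signals. The wound is still 60% open, although a limit on cell speed could also produce the plateau.

Next we should repeat all four conditions with AMD3100 or CXCR4 knockdown, measure surface CXCR4 and secreted SDF-1α after irradiation, and combine submaximal doses. Losing the radiation response under blockade would support the shared pathway.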